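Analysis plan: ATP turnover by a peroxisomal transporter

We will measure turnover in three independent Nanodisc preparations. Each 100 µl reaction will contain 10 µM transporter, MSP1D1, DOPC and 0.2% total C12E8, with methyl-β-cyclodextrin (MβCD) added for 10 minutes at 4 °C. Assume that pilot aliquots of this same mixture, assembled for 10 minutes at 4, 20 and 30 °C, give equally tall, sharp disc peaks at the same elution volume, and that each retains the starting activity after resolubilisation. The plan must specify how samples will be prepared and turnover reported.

Assembly will take place at 4 °C, as proposed.

Temperature matters when MβCD removes C12E8 from MSP1D1 and DOPC or DOPS to make empty discs. Cooler reactions then give fewer, less uniform particles, although the lipid stays fluid, and 30 °C is the sensible default for an untested mixture. Here, however, the pilot covers our own protein, scaffold, lipid and detergent. Cold matches warm in both peak shape and activity, so we will use the coolest adequate temperature.

1. We will keep the pilot's composition, with 10 µM transporter, 80 µM MSP1D1 and added DOPC within the workable range of 33–65 molecules per transporter. The buffer will also be unchanged.
2. We will convert total detergent, including that brought in with the protein and lipid, to a molar concentration. For C12E8, multiplying percent (w/v) by 18.6 gives mM, so 0.2% is about 3.7 mM.
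3. Each 100 µl mixture will be brought to 4 °C. We will add 3.7 µl of 100 mM MβCD, which supplies one mole per mole of detergent, and mix immediately.
4. The reactions will stand at 4 °C for 10 minutes.
5. We will spin them at 100,000 × g for 20 minutes and run the supernatants on a size-exclusion column in detergent-free buffer, with both steps at 4 °C.
6. We will pool the transporter-containing disc fractions by the same rule for every preparation. The transporter will be quantified separately from the scaffold, since both absorb at 280 nm.
7. We will measure initial ATP hydrolysis rates, subtract a blank without enzyme, and divide by the amount of transporter.

Each independent assembly will count as one replicate. We will report the three turnover values from these cold preparations, together with their mean and standard deviation.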